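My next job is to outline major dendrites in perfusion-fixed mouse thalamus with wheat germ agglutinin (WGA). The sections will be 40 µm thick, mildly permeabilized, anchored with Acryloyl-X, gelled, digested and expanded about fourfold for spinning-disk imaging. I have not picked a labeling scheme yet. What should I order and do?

I am counting on an attachment to outlast rough processing, and the weakest attachments fail first. A complex treated with cross-linker can still split during electrophoresis, possibly because one interface was never bridged. My unbridged partner could be WGA, whose few lysines probably leave much of it unanchored. It could wash out and take my outlines with it.

So I can't forecast its signal from initial brightness or antibody retention. I'll order biotinylated WGA and start at 10 µg/mL. After washing, I'll add acrylamide-modified streptavidin at 15 µg/mL overnight and wash again, so that gelation locks in the pattern. Once the digestion is done and the protease rinsed out, I'll add 1 µM biotin-coupled fluorophore. Since labs disagree about the loss, I'll check against direct-WGA and no-WGA sections first.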